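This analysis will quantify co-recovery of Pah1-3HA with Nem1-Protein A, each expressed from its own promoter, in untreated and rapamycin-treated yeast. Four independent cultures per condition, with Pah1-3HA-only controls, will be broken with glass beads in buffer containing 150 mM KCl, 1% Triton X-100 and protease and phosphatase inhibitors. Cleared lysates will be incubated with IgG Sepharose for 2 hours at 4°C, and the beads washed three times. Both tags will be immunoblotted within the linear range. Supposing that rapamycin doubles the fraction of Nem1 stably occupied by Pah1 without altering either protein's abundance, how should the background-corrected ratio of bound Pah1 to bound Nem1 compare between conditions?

For each culture, the HA signal in the matching Pah1-3HA-only control will be subtracted from the bound Pah1 signal, and the remainder divided by bound Nem1-Protein A. This removes nonspecific sticking to the beads and corrects for differences in bait recovery. Inputs will be used to confirm unchanged abundance, and all Pah1 mobility forms will be quantified together, since rapamycin may alter its phosphorylation.

Some complex could dissociate during the incubation and washes. However, the change in question is in stably bound Pah1, and both conditions receive identical handling, so a similar proportional loss would lower both ratios and cancel in their comparison. The different detection efficiencies of the two tags also cancel, because both signals are in the linear range. The ratio therefore tracks relative occupancy, although it does not give absolute stoichiometry.

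Ratios from the four cultures per condition will be compared on a log scale, and the fold change reported with its confidence interval. The corrected Pah1-to-Nem1 ratio should be about twice as high after rapamycin.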